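Heating a sulfamoyl oxazolidinone with excess base is meant to join two amino esters through a sulfamide bridge. It can also turn stereochemically pure ingredients into mixed isomers, probably because the base removes and returns protons at their stereocentres. The chemist gets several compounds of identical mass.

Crystallographers use a kinase to put phosphate on a peptide tethered to its binding protein. The tether sometimes occupies the binding groove instead, backwards, probably because it too has been phosphorylated. In both procedures, something supplied for one job appears to do a second, and its product is easily taken for the intended one.

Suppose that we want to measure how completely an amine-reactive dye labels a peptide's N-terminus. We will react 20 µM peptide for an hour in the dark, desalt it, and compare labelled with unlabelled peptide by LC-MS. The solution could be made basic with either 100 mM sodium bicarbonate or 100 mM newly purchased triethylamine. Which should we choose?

The base is trusted only to set the pH, yet it outnumbers the peptide five thousand times, so even a trace companion could matter. Triethylamine corresponds to the heated base or the kinase, and the N-terminus to the site altered by accident. Any peptide diverted into a third form would escape both counted peaks. Unlabelled peptide would read low, and the labelling could look more complete than it is.

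Here the culprit is known to be an impurity. Triethylamine, even new or distilled, can contain acetaldehyde, which condenses with N-termini and adds 26.016 Da. The yield at this concentration is uncertain and may be small. The adduct can be suppressed by mixing in n-propylamine at 7–9 mol% of the triethylamine, 20 minutes before the peptide, but that primary amine would compete for our dye. Choose the bicarbonate, and desalt as planned before injection.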